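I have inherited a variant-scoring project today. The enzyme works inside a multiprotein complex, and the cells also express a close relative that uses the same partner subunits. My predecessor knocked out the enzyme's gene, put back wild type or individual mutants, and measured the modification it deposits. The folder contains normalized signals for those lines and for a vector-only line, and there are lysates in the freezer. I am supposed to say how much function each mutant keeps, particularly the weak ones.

Most people would begin by subtracting the vector-only signal. That assumes my rescued cells share its background, and the relative makes me doubt it. EZH1 protein, for instance, can climb after EZH2 knockout and drop when EZH2 returns, even if that EZH2 is inactive. If my vector line sat a quarter of the way from dead enzyme to wild type, a quarter-active mutant would score nothing.

I therefore need a rescue with an active-site mutant that still expresses and assembles. I will run it alongside all the other arms at matched, near-endogenous expression, and calculate 100 × (mutant − dead)/(wild type − dead) within each replicate. Vector alone gets its own score on that scale.

I will also check every construct by western and co-immunoprecipitation, and blot the relative throughout. A mutant that cannot assemble might leave the relative elevated and look partly active, so I would flag it and compare it with vector.

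The evidence for this compensation is narrow and correlative. If my two baselines agree, either will do.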